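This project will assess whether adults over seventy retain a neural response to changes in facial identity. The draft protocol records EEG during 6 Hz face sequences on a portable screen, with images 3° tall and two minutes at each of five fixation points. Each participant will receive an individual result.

A quick analysis would blame age for failures caused by small images. At 3°, only about one young adult in seven reaches significance at all five points, and fixation is not evidently neutralized. We will therefore use 6.7° faces, where detection plateaus, before testing summed occipitotemporal identity harmonics against neighboring noise at z > 1.64. Shortened sessions will use fixation just below the nasion, a tentative compromise, with failures retested elsewhere on the face. Because older adults may differ, we will first pilot both size and recording length.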